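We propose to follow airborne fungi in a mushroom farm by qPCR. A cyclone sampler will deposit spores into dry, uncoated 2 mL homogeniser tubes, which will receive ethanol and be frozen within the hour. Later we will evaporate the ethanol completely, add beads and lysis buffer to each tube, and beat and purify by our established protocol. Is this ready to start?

Growth during storage might trouble a reader, but prompt freezing in ethanol prevents it.

I also paused over the extraction of a dried solvent residue, since spores soaked off adhesive film and treated that way can give no qPCR signal. Why is unknown. They may remain on the discarded film, go missing during transfer, or be accompanied by glue that spoils purification. With film, the answer is to bead-beat the collector itself, provided that its adhesive holds up.

Each of those routes needs glue or a move out of the collector, and your plan has neither. The tubes are uncoated, the ethanol leaves as vapour, and the spores are broken open in the vessel that caught them. Go ahead as written.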